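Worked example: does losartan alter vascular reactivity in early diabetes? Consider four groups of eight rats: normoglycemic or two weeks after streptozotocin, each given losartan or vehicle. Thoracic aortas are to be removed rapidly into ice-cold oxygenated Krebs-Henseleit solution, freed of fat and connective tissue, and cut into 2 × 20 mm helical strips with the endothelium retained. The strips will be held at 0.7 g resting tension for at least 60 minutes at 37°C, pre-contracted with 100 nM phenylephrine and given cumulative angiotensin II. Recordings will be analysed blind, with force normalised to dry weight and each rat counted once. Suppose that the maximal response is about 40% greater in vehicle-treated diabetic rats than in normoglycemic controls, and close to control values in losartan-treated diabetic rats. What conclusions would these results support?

Let's follow the tissue from rat to recording and see what else could produce this pattern. Brief cold storage, fat removal and resting tension are shared by all groups, and the hour at 37°C allows recovery. Helical cutting does injure some endothelium, which would remove a relaxing influence and increase contraction. But to explain our result, the damage would have to be consistently much worse in untreated diabetic vessels while sparing treated ones. With identical handling, we would mostly expect scatter, or a smaller difference if endothelial dysfunction underlies the effect. An acetylcholine relaxation would confirm that the lining works.

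Next we look at the denominator, since streptozotocin causes weight loss and a lighter strip gives more force per milligram. To create a 40% increase, strips of the same dimensions would have to weigh nearly 30% less with no loss of force, and losartan would have to reverse that. This is unlikely after two weeks, and we already have the raw forces and weights to check.

Finally, losartan or its slowly dissociating active metabolite could remain in the tissue and lower the maximum. That is plausible, and it bears on how the treatment works, although it cannot explain the difference between the two vehicle groups. Our treated normoglycemic group helps here. An unchanged response would argue against appreciable carryover, while a similar proportional fall would suggest general AT1 blockade or suppression.

So we can conclude that early diabetes increases the maximal angiotensin II contraction of phenylephrine-primed aorta, and that losartan treatment brings it back to about the control level. Losartan does alter reactivity in these rats. Whether its effect is specific to diabetes depends on the fourth group, and these results alone do not identify an endothelial or smooth muscle mechanism, or show that the benefit outlasts the drug.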